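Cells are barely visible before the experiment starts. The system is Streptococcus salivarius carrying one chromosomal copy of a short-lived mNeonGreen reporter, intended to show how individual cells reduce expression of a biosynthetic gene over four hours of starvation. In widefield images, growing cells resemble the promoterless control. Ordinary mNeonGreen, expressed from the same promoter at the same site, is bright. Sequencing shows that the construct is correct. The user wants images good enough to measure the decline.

The likely cause is the degradation tag, since the bright untagged strain shows that the promoter and microscope work. An ssrA tag ending in ASV, a standard choice in E. coli, can remove most of the visible signal during growth. Longer exposures also collect more autofluorescence, while dropping the tag leaves a reporter that fades too slowly.

Try the host's own full ssrA tag with its last three residues changed to LDD. Do not dismiss it as a non-degradable control. In S. pyogenes, it keeps cells visible and loses about half its signal within three hours of a translation block. That behavior needs retesting in S. salivarius.

First, image growing cells in low-autofluorescence medium, starting at 100× and roughly 300 ms, and require clear separation from the promoterless control. Then treat a susceptible strain with 100 µg/mL spectinomycin, alongside a water control. Calculate k = −ln(F(t)/F(0))/t from background-subtracted fluorescence, and half-life = ln(2)/k. Accept the tag if cells dim clearly within four hours. Repeat the block during starvation, when turnover may differ.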